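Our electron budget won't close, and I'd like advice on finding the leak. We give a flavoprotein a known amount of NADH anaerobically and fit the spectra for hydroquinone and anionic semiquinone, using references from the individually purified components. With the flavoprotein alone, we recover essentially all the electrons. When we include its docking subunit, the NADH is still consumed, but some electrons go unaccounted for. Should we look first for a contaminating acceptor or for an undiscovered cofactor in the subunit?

Your references come from separate proteins, yet the deficit appears only when they can bind. Docking can weaken semiquinone absorbance even while favoring its formation, so the missing electrons may be sitting on the flavin. At a difference coefficient of 6 mM⁻¹ cm⁻¹, losing 0.03 absorbance over 1 cm erases 5 μM radical from your budget.

Before hunting for acceptors, freeze matched endpoints with and without the subunit for electron paramagnetic resonance (EPR). Convert double integrals using known spin standards at identical, nonsaturating settings. Allow for resting-protein signals, and omit anything much narrower than 13–15 G.

Also titrate some flavoprotein anaerobically with dithionite to maximal 377 nm absorbance, then add only the subunit at your usual concentration. An immediate drop below the dilution-corrected sum of their spectra, without spin loss or subunit reduction, implicates binding.

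Now refit with the bound spectrum and EPR counts, assigning one electron per semiquinone and two per hydroquinone. This behavior has been established for just one pair of proteins. If your spectra add normally in each relevant redox state, or a deficit remains, pursue the leak.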